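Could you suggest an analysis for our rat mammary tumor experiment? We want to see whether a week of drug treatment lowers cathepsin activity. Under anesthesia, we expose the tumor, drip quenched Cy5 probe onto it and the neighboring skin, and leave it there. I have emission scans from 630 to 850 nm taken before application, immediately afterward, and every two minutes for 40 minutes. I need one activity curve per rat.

Unmix the scans with two probe spectra, one intact and one activated, both taken from tissue. Quenching leaves some glow, which can be spectrally shifted. A lone dye spectrum would mostly report it as enzyme activity, even where your drug works. Removing the first frame only helps while that glow stays constant, and droplets move.

Get each rat's autofluorescence and the bare stage from its pre-application scan. Use skin in the earliest post-application scan for the intact reference, since tumor can activate probe within a minute. Use a strongly activating tumor at its maximum, around 30 minutes, for the activated reference. Subtract each site's autofluorescence from these two.

Hold the library fixed and solve I = a·Activated + u·Intact + b·Tissue + s·Stage, allowing no negative weights. Your curve is the regional sum of a, less its pre-probe value, divided by treated area and by volume if that varied.

Confirm that skin lands in the intact channel and that an inhibitor blunts activation. Evidence for the shift is narrow, so see how much dropping Intact changes your curves. If a and u seesaw erratically, return to one dye spectrum with baseline subtraction, keeping the inhibitor control.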